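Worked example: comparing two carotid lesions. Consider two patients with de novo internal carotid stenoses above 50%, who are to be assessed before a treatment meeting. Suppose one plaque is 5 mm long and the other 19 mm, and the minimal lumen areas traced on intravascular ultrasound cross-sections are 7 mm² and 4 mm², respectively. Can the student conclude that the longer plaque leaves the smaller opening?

Yes. Length becomes a concern when narrowing is inferred from Doppler velocity, because longer de novo carotid stenoses of at least 50% can give slightly faster readings and look tighter than they are. The cause is unsettled and results differ between labs, so velocity users should check their own cases before correcting. Here, however, both areas were traced on images of the lumen, and directly measured lumens need no length correction. Report the areas as measured, and conclude that the longer plaque leaves the smaller opening.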